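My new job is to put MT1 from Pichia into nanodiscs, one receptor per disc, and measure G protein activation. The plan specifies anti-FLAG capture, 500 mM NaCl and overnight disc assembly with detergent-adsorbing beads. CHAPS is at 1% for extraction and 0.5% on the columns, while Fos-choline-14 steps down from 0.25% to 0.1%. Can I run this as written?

What catches my eye is that the component responsible for separating the molecules is outweighed at every stage. It's natural to load up on the kinder ingredient, but a mixture can inherit the faults of whatever dominates it. Gentle solubilisation may leave proteins together, probably in leftover patches of lipid.

For MT1, this much CHAPS means oligomers or aggregates. I can't count on disc assembly to split them, so I could get several receptors per disc, or poor incorporation. Any nucleotide exchange that I credited to a lone receptor might really come from a group.

So the buffers have to change. I need only 0.1% CHAPS to protect binding, and being under its critical micelle concentration is fine because Fos-choline-14 makes the micelles. I'll extract with 0.25% Fos-choline-14 plus 0.1% CHAPS. Both columns get 0.1% of each, with no further tapering, so that Fos-choline-14 always at least matches CHAPS by weight. Only monomer fractions, checked for size in negative stain, will go into the discs.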